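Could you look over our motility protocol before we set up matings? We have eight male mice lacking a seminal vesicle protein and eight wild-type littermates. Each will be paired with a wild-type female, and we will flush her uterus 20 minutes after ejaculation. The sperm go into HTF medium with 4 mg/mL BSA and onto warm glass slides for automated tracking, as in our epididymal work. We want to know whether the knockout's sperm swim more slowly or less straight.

Change the slides first. Expect roughly three quarters of fresh ejaculated mouse sperm to stick to glass by their heads despite BSA, against under a tenth of epididymal sperm. Tethered cells keep beating and can count as motile, so a knockout that only alters stickiness could appear to alter swimming.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, then drain and dry them.
2. Assemble them with coated faces inward and 100 µm spacers. Rehydrate with 37°C medium and drain the excess.
3. Validate this coating, which is only a starting recipe, by splitting a fresh uterine flush between coated and bare chambers. Epididymal sperm would pass on either surface.
4. Score motile cells on video as free, intermittently attached or continuously attached. Aim for about 10% attachment or less with undiminished beating. Otherwise, look for gaps in the film or try poly-HEMA.
5. Film every sample at the same short delay, and calculate speed and linearity from attachment-free tracks.

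Report each male's attached fraction. If it differs by genotype, check whether including attached tracks changes your conclusion.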